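Seeing similar hatch rates from mutant flies and their inbred parent stock, a hasty reader would call the mutation harmless. Yet the parent's embryos can be dying very early from a defect of their own, while the mutant's fail differently. Heterozygous sisters expose the poor baseline. Any lone reference can mislead in this way, because its faults have nothing to stand out against.

Users bringing us genome assemblies should keep that in mind.

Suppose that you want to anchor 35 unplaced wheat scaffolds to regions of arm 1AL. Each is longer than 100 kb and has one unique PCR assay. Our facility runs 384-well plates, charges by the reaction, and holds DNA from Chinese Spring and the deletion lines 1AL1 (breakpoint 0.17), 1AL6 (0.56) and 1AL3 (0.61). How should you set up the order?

It is tempting to economise with one line that roughly halves the arm. You would then have no way of separating that stock's abnormalities from your scaffolds' positions. The deletion line stands where the parent flies stood, and its hidden abnormality would be sequence persisting from beyond the break. Distal scaffolds would be anchored too near the centromere.

Please don't order 1AL6 alone. It gives bands for some markers in the distal 39% of the arm, possibly because fragments have moved to another chromosome. Request every assay on 1AL1 and 1AL3, with Chinese Spring as the positive control, and add several known distal assays. Check first that nothing lost from 1AL3 appears in 1AL1. Then anchor scaffolds found in both lines below 0.17, those found only in 1AL3 between 0.17 and 0.61, and those found in neither beyond 0.61.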